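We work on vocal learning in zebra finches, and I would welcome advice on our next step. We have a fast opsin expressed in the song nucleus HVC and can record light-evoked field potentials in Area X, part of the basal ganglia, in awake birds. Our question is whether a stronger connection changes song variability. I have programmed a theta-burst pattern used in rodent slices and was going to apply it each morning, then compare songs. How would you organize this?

Run a pilot that compares several induction patterns with test pulses alone in awake finches, and choose your protocol from the result. Otherwise, unchanged songs will not tell you whether the connection is irrelevant or simply stayed the same strength.

Even within mice, transfer from slices is uneven. Theta-burst can potentiate thalamic input to cingulate cortex in awake animals. At orbitofrontal input to dorsomedial striatum, both it and 5 Hz seem largely inert, whereas several minutes of 60 Hz bring strong depression. The orbitofrontal evidence is modest, and nobody knows why labs differ, so neither outcome is a forecast for your birds.

1. Find a light power that evokes consistent responses. The mouse starting point is 15 ms pulses at 0.2 Hz and about 8–30 mW, which you should recalibrate.
2. Allocate birds to theta-burst, a low-frequency train, a sustained high-frequency train, or time-matched test pulses. Use evoked spiking to confirm that cells follow each pattern. Similar frequencies do not make trains interchangeable, since pulse totals can differ enormously.
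3. Record for half an hour before induction and half an hour after, logging movement and singing.
4. Read peak-to-peak amplitude from the 100 ms after each flash. Drop electrodes whose baseline response is not significantly above the amplitude in the previous 100 ms.
5. Bin by minute and calculate 100 × amplitude / mean baseline amplitude.
6. Reduce each bird's electrodes to one average. Estimate the stimulated change minus the control change, which removes shared drift, and attach a confidence interval.
7. If every pattern looks flat, show that some manipulation can shift the response before trusting the null. Positive controls from mice need their own validation in finches.

Begin the song experiment once a pattern reliably enlarges the response, bearing in mind that altered HVC excitability could also explain a larger field potential. Keep measuring each morning, because repeated sessions may act differently from a single one.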